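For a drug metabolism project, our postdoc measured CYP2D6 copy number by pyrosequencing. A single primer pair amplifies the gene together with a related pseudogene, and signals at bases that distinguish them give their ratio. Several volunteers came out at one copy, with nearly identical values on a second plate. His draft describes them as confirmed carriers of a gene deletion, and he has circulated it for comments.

Accepting a replicated integer ratio is customary, but it cannot distinguish a deleted copy from one that never amplified. A primer-site variant on one of two CYP2D6 copies can give this same result on every plate, because pyrosequencing reads only what the PCR produced. The draft should say "1 detected, 2 not excluded." He should then test about three sites in the gene, using non-overlapping primers and different reference loci. Agreement on one copy would support deletion. Two copies elsewhere would call for sequencing across the original primer sites from outside them.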